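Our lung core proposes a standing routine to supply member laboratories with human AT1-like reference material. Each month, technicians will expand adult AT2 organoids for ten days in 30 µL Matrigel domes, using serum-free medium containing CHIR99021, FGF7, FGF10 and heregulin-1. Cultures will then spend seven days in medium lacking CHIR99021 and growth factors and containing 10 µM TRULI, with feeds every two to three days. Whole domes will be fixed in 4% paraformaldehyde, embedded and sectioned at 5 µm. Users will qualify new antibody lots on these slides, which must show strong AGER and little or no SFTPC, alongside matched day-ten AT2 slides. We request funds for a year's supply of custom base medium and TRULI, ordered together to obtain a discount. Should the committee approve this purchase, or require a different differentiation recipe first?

The recipe has a sound basis. Withdrawing CHIR99021 and growth factors removes the signals that maintain AT2 identity, while TRULI inhibits LATS kinases and activates YAP and TAZ, which drive the AT1 programme, including AGER. The question is whether anything in this format would prevent the required staining contrast.

Drug access is unlikely to do so. A hemispherical 30 µL dome has a radius of about 2.4 mm, which a small molecule with a typical diffusivity crosses in a few hours, against 168 hours of treatment. The 10 µM dose is a standard working concentration, well above that needed for LATS inhibition in cells, and is renewed at each feed.

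Carryover of expansion medium could sustain SFTPC, but assuming 500 µL per well, each change dilutes the dome's soluble contents about eighteenfold. A typical 3 µM of CHIR99021 would fall below 0.2 µM at the switch and to about 0.01 µM at the next feed. Matrigel may retain some growth factors, but these would have to maintain AT2 identity against both Wnt agonist withdrawal and direct YAP activation.

Existing SFTPC must also clear. A tenfold fall in seven days requires an effective half-life of about two days or less, and the proprotein usually detected by staining is processed within hours. Clearance therefore depends mainly on shutting down its production, which both changes to the medium favour. Some cells may lag, and donors may differ, but the specification allows a little residual signal.

The cells may not become fully mature or as thin as native AT1 cells. That would matter for physiological work, but antibody qualification needs only reproducible positive and negative material, and the matched day-ten slides provide the reciprocal control. Serum-based differentiation would add lot variation, while an air-liquid interface would add handling, with no clear benefit for this purpose. Bulk ordering also poses little difficulty, since the compound stores frozen and the labile growth factors are separate from the base medium.

The committee should approve the purchase without requiring a different recipe. Confidence is high that the routine will give strong AGER with little or no SFTPC.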